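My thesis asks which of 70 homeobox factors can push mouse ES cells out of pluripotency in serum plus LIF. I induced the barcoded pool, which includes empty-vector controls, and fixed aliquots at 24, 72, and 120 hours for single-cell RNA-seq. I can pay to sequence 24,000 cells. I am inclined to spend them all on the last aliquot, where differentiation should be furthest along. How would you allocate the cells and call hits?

Give the 24-hour aliquot most or all of your budget. A potent factor has already redirected transcription by then. Afterward its cells suffer slower division and more death, so the last aliquot will be enriched for cells in which little happened. It might contain almost every barcode and still hold too few cells to test the strongest factors. Spend any remainder on the 72-hour aliquot to pick up late starters.

Analyze each time against its own controls. Drop the 70 screened genes from the matrix and reduce it to roughly 50 principal components. For every cell, calculate (d − mean)/SD, where d is its distance to the empty-vector centroid, and the mean and SD come from the control cells' distances. Call hits with a Mann–Whitney test against controls at adjusted P < 0.01. Rerun this on pluripotency and lineage genes, and inspect which way expression moves.

Show how many cells support each result. If a factor scores early and then fades, retain it and induce it alone, because its disappearance does not show that the cells reverted.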